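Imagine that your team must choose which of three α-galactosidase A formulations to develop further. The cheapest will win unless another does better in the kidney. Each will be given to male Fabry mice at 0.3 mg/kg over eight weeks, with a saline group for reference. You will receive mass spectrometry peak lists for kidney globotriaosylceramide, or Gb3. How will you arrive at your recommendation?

Split the Gb3 before you rank anything. Sum species carrying zero, one and two extra hydroxyls, and report each class against saline. In these kidneys, enzyme lowers the first class and leaves the others essentially untouched. We don't know why. Around half the total survives, so a tie on totals cannot tell you that the cheapest is just as good.

Whether splitting sharpens the ranking is still unproven. But if you find a large, unmoved hydroxylated pool, first try ranking on the non-hydroxylated sum, with totals alongside, before recommending a formulation.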